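An algal geneticist would naturally assume that diatoms, being photosynthetic, gain nothing from broth in their growth plates. Yet diatoms raised with a little broth give more colonies when bacteria later deliver DNA to them, even at matched cell numbers, possibly through altered physiology. A medium can go on influencing cells after they have left it.

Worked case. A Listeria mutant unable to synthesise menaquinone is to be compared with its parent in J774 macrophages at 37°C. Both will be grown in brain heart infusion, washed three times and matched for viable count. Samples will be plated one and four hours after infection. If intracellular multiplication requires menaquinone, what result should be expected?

As with the diatoms, matching numbers leaves the effects of the earlier medium intact. Here that medium probably stocks the membranes with reusable cofactor. Expect the mutant to multiply about normally over these few hours, falsely suggesting that it needs no menaquinone or obtains it from the host.

Even a mutant that grows badly in broth may hold enough for a short stay elsewhere. Repeat the assay after growing both strains in defined medium with limiting menaquinone (try 25 ng/ml) and with ample menaquinone. Test each with and without add-back. A masked requirement should appear as a defect confined to the depleted mutant and relieved by restoring the cofactor.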